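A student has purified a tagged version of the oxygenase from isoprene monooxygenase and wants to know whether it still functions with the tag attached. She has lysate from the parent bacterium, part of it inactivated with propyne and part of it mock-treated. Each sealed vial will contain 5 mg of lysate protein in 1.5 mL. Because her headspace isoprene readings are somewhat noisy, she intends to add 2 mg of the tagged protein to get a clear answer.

Question 1. If she sees no isoprene uptake, can she blame the tag?

Answer. She cannot. Her dose is 0.4 mg per mg of lysate protein, and active oxygenase can already fail at 0.25. The lysate offers only a small stock of partner proteins. Too much oxygenase probably spreads them so thinly that few working complexes assemble, and total uptake falls.

Question 2. What amounts should she use, and how should she analyze them?

Answer. Her starting dose is 0.1 × lysate protein mass, or 0.5 mg. Little evidence defines the best ratio, so she should also try 0.125, 0.25 and 1 mg in the same amount of lysate. Where uptake grows in proportion to dose, she subtracts the rate of inactivated lysate alone and divides by the milligrams added. This gives an apparent specific activity.

Question 3. How could she recognize an overdose?

Answer. She should add her largest dose to mock-treated lysate. A drop in its rate shows that the preparation inhibits. If supplying ferredoxin and coupling protein equimolar with the oxygenase reverses that drop, a shortage of partners is the likely cause.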